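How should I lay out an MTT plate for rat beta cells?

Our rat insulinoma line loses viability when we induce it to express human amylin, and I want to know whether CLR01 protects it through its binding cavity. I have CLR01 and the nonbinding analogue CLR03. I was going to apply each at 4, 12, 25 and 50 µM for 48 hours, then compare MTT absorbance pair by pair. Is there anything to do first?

Best answer: Find out how much CLR03 your cells tolerate. Lacking the binding arms does not make it harmless. In serum-free human fibroblasts, it can lower 24-hour MTT viability above 16.7 µM, while CLR01 is tolerated up to 50 µM. If your line behaves similarly, CLR01 could beat the control at high doses without protecting anything.

Titrate both compounds on uninduced cells for the full 48 hours, using your usual density and medium. Include several doses between 15 and 50 µM, and count nuclei too, since MTT reports metabolism. Give each compound its own ceiling by a rule chosen beforehand, such as 90% of vehicle viability.

Make your pairwise comparisons only at concentrations that both compounds pass. Compare higher CLR01 doses with vehicle, keeping uninduced viability wells alongside. If protection appears only there, say that the cavity's role is untested, because a lower CLR03 dose is not a matched control.

The fibroblast limit rests on little evidence and may not transfer to rat cells. If CLR03 passes at every dose, keep your original layout.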